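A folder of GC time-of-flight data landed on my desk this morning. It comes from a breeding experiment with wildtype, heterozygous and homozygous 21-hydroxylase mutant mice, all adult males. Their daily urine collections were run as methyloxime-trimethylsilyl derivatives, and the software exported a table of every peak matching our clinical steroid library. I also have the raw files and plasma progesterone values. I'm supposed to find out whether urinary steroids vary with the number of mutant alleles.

The table contains only matches to a human library, yet the urine came from mice. My best peak may have been discarded. Adult mouse adrenals have no CYP17A1, so the block raises progesterone, and extensive hydroxylation carries it beyond the usual human products. I should be hunting for a triply hydroxylated tetrahydroprogesterone, with 6, 11 and 16 as the likely added positions.

I'll reprocess the raw files with unknowns included and contrast homozygotes with wildtypes first. The parent, C21H34O5, should gain one methyloxime and four silyl groups, taking it from 366 to 683. Traces at m/z 683, 652 and 562 are my calculated starting points. Any peak labeled tetrahydrocortisol deserves a second look at its spectrum and retention index, because the formulas coincide.

Tetrahydrocorticosterone offers no shortcut. It separates genotypes in females, but males fall below detection even when normal.

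Once I have a candidate, I'll plot its semiquantitative daily output against allele count and plasma progesterone. I can't assume that heterozygotes will differ, or that a marker known from one line suits ours. The pattern needs an independent cohort, and the identity needs an authentic standard.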